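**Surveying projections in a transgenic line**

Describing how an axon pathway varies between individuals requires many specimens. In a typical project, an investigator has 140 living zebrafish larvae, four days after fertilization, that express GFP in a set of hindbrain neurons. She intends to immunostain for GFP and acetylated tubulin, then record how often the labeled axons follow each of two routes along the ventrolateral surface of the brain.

Exposing that surface manually after paraformaldehyde fixation would take nearly twelve hours. Trichloroacetic acid fixation allows bulk isolation instead. Anesthetized larvae are fixed for several hours at room temperature in a 2% solution in phosphate-buffered saline containing 1% Triton X-100. They are washed, rocked in 1 mg/mL collagenase until they start loosening (20 minutes at most), and rewashed. Gentle swirling then liberates intact brains that stain well for both markers, although bright-field detail and some other antigens suffer. Because the evidence is only qualitative, recovery should first be checked on a small batch.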